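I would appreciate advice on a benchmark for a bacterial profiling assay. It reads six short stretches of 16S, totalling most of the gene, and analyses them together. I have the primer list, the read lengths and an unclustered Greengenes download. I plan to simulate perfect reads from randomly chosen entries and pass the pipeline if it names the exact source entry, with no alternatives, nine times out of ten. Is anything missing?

Change the pass mark, because even perfect software can probably single out only about 40% of those entries. Most share every sequenced base with a close relative in the database.

First find your own ceiling, since it varies with panel and reference. Extract the bases your reads would cover from every entry, excluding primers, and group identical profiles, treating amplification failure as a separate state. The fraction that amplify and sit alone is your limit. Demand exact identification for those entries, and score the other amplified entries on recovery of the correct group.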